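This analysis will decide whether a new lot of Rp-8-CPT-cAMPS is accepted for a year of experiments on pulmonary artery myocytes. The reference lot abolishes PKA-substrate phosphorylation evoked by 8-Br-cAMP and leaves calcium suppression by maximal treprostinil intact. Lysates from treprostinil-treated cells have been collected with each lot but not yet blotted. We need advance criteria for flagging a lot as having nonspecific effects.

Flagging any loss of treprostinil-evoked bands would wrongly reject good antagonist. Calcium suppression may have reserve that bulk phosphorylation lacks, so we expect partial band loss alongside an intact maximal response.

For each lot, we will calculate 1 − (rise above basal with antagonist)/(rise above basal without), using treprostinil and analog doses matched for phosphorylation. Acceptance will require complete analog block and treprostinil inhibition comparable to the reference lot. Because evidence on the size of that inhibition is sparse, reference replicates will set the acceptable range.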